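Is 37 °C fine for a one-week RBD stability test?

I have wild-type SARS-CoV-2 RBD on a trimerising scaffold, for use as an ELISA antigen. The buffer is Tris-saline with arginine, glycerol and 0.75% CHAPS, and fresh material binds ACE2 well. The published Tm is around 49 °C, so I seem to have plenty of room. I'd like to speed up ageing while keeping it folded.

Use about 25 °C. Your 49 °C figure applies without detergent. In 0.75% CHAPS, expect a midpoint near 37 °C, so roughly half your antigen would start out unfolded.

CHAPS is the likely cause, though that isn't proven. Check by following tryptophan fluorescence from 20 to 95 °C in your exact buffer, with and without it. Incubate 10–12 °C below the first midpoint in the full formulation, where the curve is still flat. Repeat this for any other protein or detergent, as shifts differ in both size and direction.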